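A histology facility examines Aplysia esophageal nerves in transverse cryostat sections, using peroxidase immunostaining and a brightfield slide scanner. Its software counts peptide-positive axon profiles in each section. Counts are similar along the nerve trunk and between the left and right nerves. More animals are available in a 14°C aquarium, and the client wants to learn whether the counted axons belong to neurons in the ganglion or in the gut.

A profile is counted whenever it holds enough peptide to cross the detection threshold. Interrupting an axon leaves stored peptide in both halves, so both initially count. Fast transport might seem to promise an overnight excess at the block, but that excess may not develop. Counts fall only when the half without a cell body loses its staining, probably by degenerating, which takes days.

Therefore, tie one nerve tightly in an anesthetized animal, let the animal recover, and **fix three days later**. Sections taken after one or two days may show nothing dependable. Sample along both segments and at matching levels of the intact nerve, then calculate for each side:

R = mean count in the tied nerve ÷ mean count in the intact nerve.

Connected axons should keep R near one, while disconnected axons pull it down. A low R on the ganglion side thus implies mainly gut neurons, and a low R on the gut side implies mainly central neurons. Evidence for the interval is sparse, so sample later if both ratios stay near one.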